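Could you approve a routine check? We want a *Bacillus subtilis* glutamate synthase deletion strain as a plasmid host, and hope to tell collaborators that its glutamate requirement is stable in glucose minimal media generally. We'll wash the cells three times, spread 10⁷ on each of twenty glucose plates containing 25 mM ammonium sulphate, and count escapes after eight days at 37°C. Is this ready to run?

Most people would ask about glutamate carried over from the culture, but three washes take care of that. My concern is that a single customary concentration is supporting a claim about a whole range of conditions.

A test adjusted to a strong performer often can't distinguish a modest capacity from none. For instance, staining that reveals the protein LRRK2 in human immune cells can make normal mouse cells look like knockouts, probably because they contain less of it.

Your ammonium level suits the native pathway. The modest capacity is assimilation through aspartase working in reverse, which opens up when cells lose the repressor AnsR. Such mutants probably gain too little on your agar to become colonies. You would certify the host as stable, and a collaborator using an ammonium-rich medium could then get colonies that need no plasmid.

So it isn't ready yet, because whether this bypass turns up depends on how much substrate you offer. Selections that yield nothing at 25 mM ammonium sulphate yield suppressors readily at 134 mM, especially with urea. Divide your twenty plates among four media: the present one, that medium plus 74 mM urea, 134 mM ammonium sulphate alone, and 134 mM with the urea. Keep the full eight days, since some escapes come late. Report the escape frequency for each medium, and attach the concentration to any zero.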